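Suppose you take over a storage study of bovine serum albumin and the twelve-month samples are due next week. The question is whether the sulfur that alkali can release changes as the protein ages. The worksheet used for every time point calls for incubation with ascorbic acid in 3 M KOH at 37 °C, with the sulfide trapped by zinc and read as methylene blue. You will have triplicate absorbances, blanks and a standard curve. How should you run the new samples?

Run them as the worksheet says, with the ascorbic acid in.

Some of you will hesitate, remembering that 0.45 M ascorbate sharply cuts the sulfide recovered from albumin in 0.2 M NaOH at 80 °C. Hot alkali needs no reductant, so for a new heated assay we would omit ascorbate, use about 0.2 M trisodium phosphate and put zinc in before heating.

But look at the conditions here. We have 3 M KOH at 37 °C. In that mixture, albumin gives about the same yield with ascorbic acid as with formic acid in its place. The reason for the loss in hot, dilute alkali is unsettled, but we don't need the reason to make this choice. There is no such loss to repair, and a new recipe at month twelve could produce a difference that you would mistake for ageing.

So let us go through the work. First, measure the protein concentration and take the same mass as at earlier time points, in triplicate. Second, prepare reagent blanks and fresh sulfide standards. Third, add the KOH, ascorbic acid and zinc in the worksheet's amounts and order, and incubate the capped tubes at 37 °C for the established time. Fourth, spin down the zinc precipitate and wash it well, taking care to keep the whole pellet. Fifth, add the acidic diamine reagent and ferric chloride, cap promptly, and allow the usual time for the blue colour to develop. Sixth, read at the same wavelength as before, subtract the blank, convert to sulfide with the curve and divide by protein mass.

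Call the result alkali-labile sulfur, since ordinary disulfides may contribute, and plot it beside the earlier points. Keep the recipe unchanged to the end of the study.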